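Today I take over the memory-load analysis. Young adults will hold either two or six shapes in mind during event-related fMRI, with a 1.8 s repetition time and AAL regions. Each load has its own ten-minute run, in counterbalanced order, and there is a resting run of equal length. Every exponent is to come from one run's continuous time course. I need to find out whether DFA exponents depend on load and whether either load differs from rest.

A hasty write-up might dismiss any task-rest gap as a splicing artefact just because the task has brief trials. That would be a mistake here.

The artefact arises when short, phase-locked pieces of working-memory BOLD are joined. The exponent then generally climbs above the intact run's, and most of the gap from rest is lost once rest is segmented too. But my loads occupy separate runs, and each run goes into the calculation continuously. I never have to collect scattered trials to make a condition, so all three series retain their recorded order and timing.

I'll average BOLD within regions, subtract each series' mean and integrate it. Then I'll remove quadratic trends in windows taken from both ends, compute the root-mean-square fluctuation at each window size, and fit the log-log slope over a common range. Condition goes into the model with regions as random effects.

I'll compare the two-shape, six-shape and resting runs directly, and report the overall and regional differences.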